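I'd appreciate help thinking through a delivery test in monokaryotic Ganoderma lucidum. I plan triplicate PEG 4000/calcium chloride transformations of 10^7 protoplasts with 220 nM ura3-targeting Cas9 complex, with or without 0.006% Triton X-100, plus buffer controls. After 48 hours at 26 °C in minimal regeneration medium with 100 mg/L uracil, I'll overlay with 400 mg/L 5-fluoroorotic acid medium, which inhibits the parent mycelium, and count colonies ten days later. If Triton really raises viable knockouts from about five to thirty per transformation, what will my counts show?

Colony counts will track knockouts provided that edited cells survive selection and unedited cells do not. One risk is that newly edited cells retain enough Ura3 enzyme to be poisoned by 5-fluoroorotic acid. Cas9 delivered as a complex acts early, however, and 48 hours with uracil allows time for repair, wall regeneration and some enzyme turnover. In a monokaryon, no second nucleus supplies an intact copy. Any remaining losses should affect both arms similarly and leave the ratio intact.

The other risk is background growth. The overlay will be diluted by the medium beneath it, so escape is possible if 400 mg/L is only marginally inhibitory, and spontaneous resistant mutants can also arise. Blurring five against thirty would take tens of background colonies per plate. The parent is known to be sensitive, and only a fraction of the protoplasts will regenerate, so a rough expectation is zero to a few. The buffer controls measure this directly, and substantial growth there would call for making the final concentration across both layers 400 mg/L.

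The counts should therefore show roughly five colonies per transformation without Triton and thirty with it, perhaps somewhat fewer in both, with buffer plates empty or nearly so. Counting variation alone would give ranges of roughly 1–10 and 20–40, so the approximately sixfold gain should be clear in triplicate. Sequencing ura3 from a sample of colonies will confirm edits at the cut site.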